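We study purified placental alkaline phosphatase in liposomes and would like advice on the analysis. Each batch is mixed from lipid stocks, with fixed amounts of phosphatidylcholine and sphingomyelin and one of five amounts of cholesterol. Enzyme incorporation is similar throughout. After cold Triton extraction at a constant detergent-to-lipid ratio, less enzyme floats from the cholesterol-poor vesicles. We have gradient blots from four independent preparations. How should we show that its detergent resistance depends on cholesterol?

Flotation data arise because some membrane survives cold detergent and carries its proteins up the gradient. A weaker floating band can reflect changes in several lipids, so its meaning depends on how you altered the membrane.

The difficulty comes when cholesterol is pulled out with methyl-β-cyclodextrin. That reagent can also withdraw phosphatidylcholine and sphingolipids, sometimes with little apparent change in cholesterol, and a cholesterol rescue may conceal this. Experience differs between laboratories, so anyone using it should check their own lipid losses. You set the compositions by mixing stocks, however, and cholesterol is the ingredient you varied. There is no unidentified loss to investigate.

Go ahead with the ordinary analysis. Quantify the blots within their linear range, and divide the enzyme signal in buoyant fractions by its sum over the gradient. Plot that share against cholesterol mole percent, showing each preparation, and estimate the trend with preparation as a blocking factor. A consistent rise supports the conclusion that cholesterol promotes the enzyme's detergent resistance in these vesicles.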